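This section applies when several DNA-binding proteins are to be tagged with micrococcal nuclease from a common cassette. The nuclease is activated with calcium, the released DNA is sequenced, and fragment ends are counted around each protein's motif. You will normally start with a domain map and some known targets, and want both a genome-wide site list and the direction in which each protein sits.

Build the cassette with a linker of about 33 residues, including 3×FLAG.

1. Resist trimming it. Eight residues may give no sharper cuts and can eliminate cleavage, probably by leaving the nuclease out of reach of DNA.
2. For orientation, tag the terminus nearest the DNA, because switching ends can change which flanks are cut.
3. Take sites and orientation from about 30 seconds of digestion. Confirm late, poor-motif peaks independently, as they may be nonspecific.

This length rests on limited yeast evidence, so test alternatives beside it for each protein.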